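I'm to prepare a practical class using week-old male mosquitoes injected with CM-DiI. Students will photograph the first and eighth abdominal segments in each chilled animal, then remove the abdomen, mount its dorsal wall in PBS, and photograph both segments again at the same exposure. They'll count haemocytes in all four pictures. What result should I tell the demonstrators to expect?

It's tempting to expect higher counts from the flat mount everywhere. But between the two sets of pictures, the students will rupture tissue in a specimen that contains dye. Ruptured tissue can pick up a label meant for something else and drown out the signal around it. Such interference is local, so distance from that tissue should decide which counts suffer.

Removing the abdomen tears the flight muscles. Segment one lies against them, and segment eight is far away. I therefore expect fewer identifiable haemocytes in segment one after dissection, and similar numbers in segment eight both times. Students might decide that cells had washed off, or trust the lower figure because the mount looks more professional.

The explanation I'll give the demonstrators is that disrupted flight muscle takes up CM-DiI and hides haemocytes in the thorax and first segment. I can't promise a size for the drop. Each student should subtract the dissected count from the intact count for the same animal, and inspect the second picture for newly fluorescent fibres. For segment one, the number to report is the one taken through the dorsal cuticle of the intact mosquito, so that picture must be in focus and saved before anyone starts cutting.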